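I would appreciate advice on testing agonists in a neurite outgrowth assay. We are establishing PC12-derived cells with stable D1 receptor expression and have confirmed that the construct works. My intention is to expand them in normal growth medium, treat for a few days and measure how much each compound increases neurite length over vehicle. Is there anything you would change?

Yes, change both media. Even after selection, these cells grow neurites unaided, apparently through their own dopamine, which can mask your compounds' effects.

1. Expand and seed them with the antagonist haloperidol at 10 µM.
2. Wash thoroughly a day later, since leftover antagonist weakens responses.
3. Apply agonist or vehicle with 10 µM reserpine throughout, depleting dopamine so that background growth does not resume.
4. After 48–72 hours, subtract vehicle from agonist neurite length per cell.

These doses come from just one line, so check that a known agonist works under reserpine in yours.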